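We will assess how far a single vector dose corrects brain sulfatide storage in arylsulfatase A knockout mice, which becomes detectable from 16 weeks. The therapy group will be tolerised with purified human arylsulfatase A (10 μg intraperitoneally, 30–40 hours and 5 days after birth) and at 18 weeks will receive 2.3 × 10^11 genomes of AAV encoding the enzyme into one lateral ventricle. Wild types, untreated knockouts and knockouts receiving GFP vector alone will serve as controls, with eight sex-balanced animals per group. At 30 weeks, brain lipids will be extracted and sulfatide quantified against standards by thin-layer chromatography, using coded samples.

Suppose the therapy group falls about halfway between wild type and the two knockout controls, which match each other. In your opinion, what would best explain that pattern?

The matching knockout controls indicate that injection and vector exposure alone do not lower sulfatide. Only the therapy group receives neonatal enzyme, so could that account for the benefit? It would have to halve the excess present seven months later. Two small intraperitoneal doses deliver little to the brain, and the enzyme turns over within days to weeks, long before storage becomes detectable, so this is implausible. The vector, however, has twelve weeks to act during active accumulation, and delivery from one ventricle probably reaches nearby tissue better than distant white matter. The best explanation is partial correction by vector-produced arylsulfatase A, reducing excess brain sulfatide by about half.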